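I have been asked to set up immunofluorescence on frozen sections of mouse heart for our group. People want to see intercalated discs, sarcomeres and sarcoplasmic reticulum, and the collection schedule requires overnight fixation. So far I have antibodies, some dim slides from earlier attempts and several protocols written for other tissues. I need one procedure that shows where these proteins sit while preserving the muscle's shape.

The fixative deserves most of my attention. Overnight paraformaldehyde (PFA) gives weak junctional staining, while glyoxal does better, probably because it crosslinks lightly. But glyoxal protocols for cells and brain include acetic acid, and in heart as little as 0.8% can cost most of the N-cadherin contrast. With 9% glyoxal and 8% acid, I should also expect brittle tissue, shrunken fibers and lost sarcomere staining. So I will begin with no acid and no ethanol.

1. I calculate stock volume as final volume × 3 ÷ stock percentage. For 50 mL of 3% glyoxal, that means 3.75 mL of 40% stock plus 46.25 mL PBS. I record the pH and keep it dark at 4°C for a month at most.
2. I perfuse the left ventricle with PBS, follow with fixative and immerse the heart overnight at 4°C.
3. I wash it, give it one night each in 15% and 30% sucrose, then freeze and section.
4. I permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and stain.
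5. For new targets, I try acid and ethanol separately alongside the plain mixture. I include 15-minute and overnight PFA, since the overnight control alone would flatter glyoxal.
6. I estimate signal-to-noise by dividing peaks by valleys along intensity profiles. In thick sections, I also plot signal against depth.
7. I check that connexin-43 sits beside N-cadherin and that eosin sections show no widened gaps. Myosin or phospholamban outlining the plasma membrane would suggest artifact.

The evidence behind this is thin, so my own controls matter. It is unclear whether acidity or acetate does the harm, and pH-adjusted recipes may differ. Sarcoplasmic reticulum staining seems to tolerate acid better, while periostin and VE-cadherin may gain nothing from glyoxal.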